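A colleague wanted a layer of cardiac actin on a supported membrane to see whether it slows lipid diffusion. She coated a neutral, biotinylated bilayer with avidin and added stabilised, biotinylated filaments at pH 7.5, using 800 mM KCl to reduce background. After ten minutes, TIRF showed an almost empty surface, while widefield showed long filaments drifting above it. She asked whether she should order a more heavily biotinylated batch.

Images like these arise when filaments reach the neighbourhood of a membrane but seldom get their biotins into a binding pocket. Avidin normally helps because its positive charge attracts negatively charged actin. Her salt screened that attraction, so it could suppress the intended capture along with the background. Avidin's sugars may also obstruct approach, although that is only a hypothesis.

Before buying anything, she should repeat the loading at 50 mM KCl. She should add 10–100 nM actin in ten-minute rounds until the density stops rising, then wash with five to ten chamber volumes at that salt. To keep her original buffer, she should change to neutravidin or native streptavidin. The latter is acidic and benefits from having its repulsion screened.

Specificity needs its own sample, with the linker blocked by free biotin. If blocked avidin holds much actin, neutravidin is the better choice. Since these pairings come mainly from qualitative imaging, she should verify coverage herself and check that it survives exchange into her diffusion buffer.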